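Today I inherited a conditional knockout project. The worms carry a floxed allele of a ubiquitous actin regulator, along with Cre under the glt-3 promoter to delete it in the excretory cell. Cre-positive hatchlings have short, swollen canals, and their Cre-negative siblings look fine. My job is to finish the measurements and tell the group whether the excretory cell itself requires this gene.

What I need first is a record of where Cre has been. Although called excretory-specific, glt-3 and pgp-12 both give reporter expression in other embryonic tissues. That weakens a knockout just as it weakens a rescue, especially since brief Cre expression can leave a permanent deletion. Those observations were not quantitative, and our insertion might be clean. I'll cross in a recombination reporter and survey entire embryos up to hatching.

If other cells recombine, I'll move to the T28H11.8 promoter, taking 785 bp upstream of the start codon. It appears restricted to the excretory cell from threefold onward. Using it to express ZIF-1 against an endogenous ZF1-tagged allele would remove maternal protein too, although some lumen might form before depletion begins.

I must see the protein vanish from that cell and persist next door. I also need normal driver-only and tag-only animals, because native ZIF-1 degrades tagged proteins in the early soma. An actin regulator could well be needed then, in which case I'll use zif-1(gk117).

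Meanwhile, I'll tell the group that other tissues may contribute.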